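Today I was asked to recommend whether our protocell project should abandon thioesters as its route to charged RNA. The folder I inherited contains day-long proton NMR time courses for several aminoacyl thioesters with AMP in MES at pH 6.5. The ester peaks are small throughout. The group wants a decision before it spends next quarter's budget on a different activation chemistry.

My recommendation depends on whether AMP speaks for an RNA terminus, and it probably doesn't. A 5′-monoester strongly dampens this chemistry, apparently because additional charge lifts the diol's pKa. The real terminus bears a diester and should behave more like adenosine. These could be false negatives.

I'll therefore repeat the series with unprotected adenosine, whose 5′-OH scarcely participates. I need 20 mM nucleoside (2 mM if it won't dissolve), 200 mM free-amine donor and 0.5–1 M MES at pH 6.5 and room temperature. After a day or more, I'll express the H1′ areas of both monoesters plus the bis-ester as a fraction of all nucleoside species. Simple alanine donors should reach a fifth to a quarter.

Other groups' results don't all agree, so I'll verify the gap with fresh AMP samples. Deoxy and dideoxy controls will test diol selectivity.

Anything promising then goes onto a labelled duplex, which suppresses internal acylation, and a cold denaturing gel near pH 5. Only then can I advise on the budget.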